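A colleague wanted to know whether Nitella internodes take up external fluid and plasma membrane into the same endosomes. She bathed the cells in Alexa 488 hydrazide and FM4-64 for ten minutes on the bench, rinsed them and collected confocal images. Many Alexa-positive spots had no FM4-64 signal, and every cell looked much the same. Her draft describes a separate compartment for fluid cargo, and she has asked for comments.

The draft's conclusion is premature, because dyes added together need not reach the membrane together. The wall can retain them differently according to size and charge, and vesicles formed while only one is plentiful will look sorted. Agreement between cells is no protection, since they all have similar walls.

The essential change is to load both dyes together on ice. Cold pauses endocytosis while they diffuse inward, so adding either only at warming loses the benefit. Start with these conditions, which were developed for Chara.

1. At least a day ahead, clear a chloroplast-free window by exposing a patch about 200 by 150 µm to intense blue light for three minutes.
2. Chill the cells in artificial fresh water for ten minutes.
3. Incubate in 2 mM Alexa 488 hydrazide plus 10 µM FM4-64 for 45 minutes on ice.
4. Wash in ice-cold dye-free medium, initially for ten minutes. Some wall fluorescence will remain, but a cell imaged immediately should have no cytoplasmic puncta.
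5. Chase for about 40 minutes at room temperature, confirming that streaming recovers.
6. Image through the window, fast enough that moving particles stay aligned between channels.
7. For each cell, divide double-labelled puncta by all Alexa-positive puncta. Report Pearson's coefficient separately, since it can be modest even when nearly every spot contains both dyes.

Run warm-loaded cells alongside, with the same chase. If cold loading removes most of the mismatch, report a probable staining or detection effect. Otherwise, extend loading until overlap plateaus and check detection limits before proposing another compartment.

The evidence for wall retention is thin, and these protocols differ in duration as well as temperature, so some sorting remains possible. She should establish the loading time for Nitella herself. A shorter pulse is unlikely to help, because the first vesicles escape observation during loading and washing.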